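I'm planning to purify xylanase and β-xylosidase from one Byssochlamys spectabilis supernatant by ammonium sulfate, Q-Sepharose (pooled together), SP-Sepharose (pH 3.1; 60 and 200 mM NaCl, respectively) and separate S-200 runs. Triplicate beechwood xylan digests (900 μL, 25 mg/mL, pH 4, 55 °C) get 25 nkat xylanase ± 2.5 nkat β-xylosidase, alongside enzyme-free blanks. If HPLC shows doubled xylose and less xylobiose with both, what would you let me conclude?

The comparison depends on what enters the digest with the β-xylosidase besides its intended activity. The first candidate is xylanase, since both enzymes share a supernatant and a Q-Sepharose pool. However, they elute well apart on SP-Sepharose and then undergo separate gel filtration. Every enzyme digest also already contains 25 nkat of xylanase. Even contamination equal to a tenth of the β-xylosidase activity would add only 0.25 nkat, or 1%. Doubling xylose this way would require something comparable to the main dose, and extra endoxylanase usually accumulates xylobiose, which it cleaves poorly. Carry-over is therefore an implausible explanation.

The routine materials could also contribute chemistry or peaks of their own. Ammonium sulfate is removed during chromatography, and the elution salt is exchanged on S-200, leaving a little buffer that is diluted into the digest. Sepharose and Sephacryl are based on agarose and dextran, so neither can shed xylose. Exposure to pH 3.1 might inactivate some enzyme, but dosing by measured activity allows for that. Incubation at pH 4 and 55 °C is too mild to hydrolyse much xylan, and the blanks reveal both that and any sugar already in the substrate. None of these would plausibly raise xylose while lowering xylobiose.

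The intended activity, by contrast, is ample. Nominally, 2.5 nkat converts 9 μmol per hour, against very roughly 150 μmol of xylose residues in 22.5 mg of xylan, so a substantial change is reasonable even if natural oligomers are cleaved more slowly than the assay substrate.

The result would support the conclusion that the β-xylosidase complements the xylanase, converting xylobiose, and probably other short oligomers, into xylose and doubling its yield under these conditions. That is the expected sequential cooperation. A numerical claim of synergy would additionally need a β-xylosidase-only digest, and doubled xylose need not mean that twice as much polymer was broken down.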